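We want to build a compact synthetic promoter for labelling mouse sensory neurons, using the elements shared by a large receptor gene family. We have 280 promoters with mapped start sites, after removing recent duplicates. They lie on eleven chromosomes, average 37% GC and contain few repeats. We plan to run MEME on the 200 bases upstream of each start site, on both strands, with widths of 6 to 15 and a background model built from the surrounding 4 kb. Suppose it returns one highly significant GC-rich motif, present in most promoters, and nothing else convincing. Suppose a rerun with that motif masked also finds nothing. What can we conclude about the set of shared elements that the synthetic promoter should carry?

The input is 280 promoters with mapped starts. Recent duplicates are gone, repeats are scarce and the genes lie on eleven chromosomes, so shared ancestry or a transposon is unlikely to explain the motif. CpG islands are also an unlikely source at 37% GC. I would take the GC-rich motif as a credible shared element.

The first place another element could be lost is the trimming. Anything downstream of the start site or beyond 200 bases upstream never reaches MEME. That limits the claim, although the window is reasonable for a compact promoter, and the widths cover most single binding sites.

Next, the sequences are scored against a local background. This properly stops general AT richness from posing as a motif, but it does not make all motifs equally detectable. A GC-rich word is rare in this DNA and carries a lot of information. A short AT-rich word, such as a homeodomain site or TATA-like box, turns up by chance in many of these windows, so even functional copies in most promoters might barely register.

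What could distinguish those copies is a consistent distance from the start site or from the GC-rich motif. Standard MEME does not score that, and searching both strands adds chance matches for any element with a fixed orientation. The information in the mapped starts is therefore largely discarded before significance is calculated.

Masking then removes competition from the strong motif, but leaves the same background and the same blindness to position. An empty rerun is expected whether AT-rich elements are absent or present and essential, so it gives little extra reassurance.

I would conclude that the GC-rich motif is one candidate component, and that the full set remains undetermined. Before fixing the design, I would run one positional enrichment analysis of short words, strand by strand, on promoters aligned at their start sites and extended on both sides, using locally shuffled sequences as the comparison. Sharply localised elements would go into the construct at their native spacing. I am confident that the MEME result cannot establish completeness, and moderately confident that an AT-rich partner will emerge.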